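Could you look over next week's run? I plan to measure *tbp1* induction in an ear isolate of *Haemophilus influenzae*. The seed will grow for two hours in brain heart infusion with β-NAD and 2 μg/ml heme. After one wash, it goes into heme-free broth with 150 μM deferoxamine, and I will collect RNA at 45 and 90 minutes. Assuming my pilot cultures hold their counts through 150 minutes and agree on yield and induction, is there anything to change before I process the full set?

Your design can stay as it is. The trouble in this kind of experiment comes when a sensitive strain is seeded in very little heme, such as 0.1 μg/ml, and then starved. Its RNA yields are already too erratic for Q-PCR when counts peak, even if the later fall is small. Your seed contains 2 μg/ml, the level that preserves viability and gives consistent transcript data in such strains, and a pilot like the one you describe would show that it suits your isolate.

Grow three independent seeds and split each between starvation broth and a replete control. Harvest at your two times, and keep plating every 30 minutes through 150 minutes, as in the pilot. Normalize *tbp1* to *gyrA*, then express each starved sample relative to its control from the same time point.

There is no reason to add more seed heme, which may soften the starvation you want to measure. Process the full set with your present seed and read the fold changes in the ordinary way.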